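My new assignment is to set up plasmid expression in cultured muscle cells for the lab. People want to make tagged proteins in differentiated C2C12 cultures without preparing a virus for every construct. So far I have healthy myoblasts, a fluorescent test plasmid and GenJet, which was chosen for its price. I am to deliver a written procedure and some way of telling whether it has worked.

The usual course would be to copy the product instructions: trypsinize, transfect in suspension and replate. Its flaw is that cells treated this way fuse poorly, so I would get hardly any expressing myotubes. Stress from detachment and concentrated polymer is a plausible but unconfirmed reason. Neither adding cells nor transfecting after fusion solves the problem. The top of my procedure must therefore say to keep the monolayer intact and differentiate on the day of transfection.

I will write it for a 35 mm dish, starting with 300,000 myoblasts grown for around 36 hours to roughly 95% confluence. In a tube, I combine 200 µL serum-free DMEM, 2 µg DNA and 8 µL GenJet, then wait 15 minutes at room temperature. In the dish, I swap the medium for its own 200 µL of serum-free DMEM before dripping in the tube's contents. I should underline that extra portion, since omitting it lowers expression, probably through poor coverage.

I then need two timers. The first runs for 20 minutes at 37°C and ends with adding 2 mL warm growth medium. The second runs for 3.5 hours and ends with a PBS wash and 2 mL differentiation medium. For that I supplement DMEM with horse serum to 2%, insulin to 1 µM, HEPES to 25 mM, and GlutaMAX, nonessential amino acids and antibiotic-antimycotic to 1% each. Fresh medium goes on daily until collection on day 7.

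My test of success starts with long myotubes under brightfield. To compare dishes, I will multiply fluorescent area by total intensity in five randomly chosen fields, acquired identically, and back that up with an immunoblot.

I should also state the limits. The approach has only slender support from a single myosin fragment, so each new construct needs a time course. Full-length myosin is untested, and anyone needing structural quantities will probably still require viral delivery.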